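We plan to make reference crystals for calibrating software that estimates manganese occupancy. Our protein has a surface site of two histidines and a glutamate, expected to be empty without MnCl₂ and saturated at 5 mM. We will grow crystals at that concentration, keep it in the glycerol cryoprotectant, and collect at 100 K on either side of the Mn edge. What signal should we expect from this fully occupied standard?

Losing metal during cryoprotection is the familiar danger, but you keep the salt in that solution.

The weak point is that your standard's composition comes from its recipe. Saturation means that no vacancies remain, and some places may have gone to an impurity, probably one that binds better than the intended occupant. With these ligands, zinc from the reagents or protein is the leading candidate.

Pure manganese would rise from about 0.5 to 3.9 electrons between 6.50 and 6.60 keV. Half zinc would give about 0.75 to 2.5, which still looks convincing. I cannot predict your proportions, but defining such a mixture as 100% manganese would inflate every estimate calibrated against it.

A site can need MnCl₂, show the manganese edge and nevertheless be largely zinc, so characterize the standard first. Survey crystals grown with and without the salt by X-ray emission at about 12 keV. Then measure one crystal at low dose across the manganese edge, at 9.60 and 9.70 keV for zinc, and across the edge of anything else in the survey. Normalize to ordered sulfurs, and accept the site as manganese alone only if adequate data show no competitor's jump.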